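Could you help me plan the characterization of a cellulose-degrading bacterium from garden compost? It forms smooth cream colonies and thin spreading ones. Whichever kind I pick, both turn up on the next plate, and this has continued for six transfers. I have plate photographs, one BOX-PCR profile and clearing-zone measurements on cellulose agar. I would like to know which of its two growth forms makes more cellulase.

Begin by dispersing single colonies and testing whether you have two organisms. A mixed clump can grow into an isolated colony at every transfer, so six transfers do not show that one bacterium switches form.

Put a colony in buffer with sodium deoxycholate and give it five full minutes on the highest vortex setting. Support for this treatment is limited and comes from nodule bacteria, so try a range of weak concentrations alongside a tube without detergent. Work from a concentration that preserves both types, as losing one could simply mean you killed it.

Plate serial dilutions, allow a week or longer, and propagate several colonies of each kind. Look for a constant morphology and consistent BOX-PCR profiles across three independent cultures per line. Then compare the lines by fingerprint, 16S and housekeeping genes.

If they stay uniform and differ genetically, repeat your cellulase assays on each strain, because the old zones may reflect both. If they match and keep producing both appearances, you have grounds to study them as growth forms.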